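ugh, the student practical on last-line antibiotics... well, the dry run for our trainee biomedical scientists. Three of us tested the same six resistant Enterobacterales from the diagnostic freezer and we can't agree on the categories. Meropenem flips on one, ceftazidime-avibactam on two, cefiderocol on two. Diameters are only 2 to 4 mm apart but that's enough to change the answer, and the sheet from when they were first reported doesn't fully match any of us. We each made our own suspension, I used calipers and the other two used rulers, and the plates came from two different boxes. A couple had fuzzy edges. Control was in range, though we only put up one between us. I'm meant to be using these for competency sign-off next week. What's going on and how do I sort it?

This is most likely ordinary disc variation in isolates sitting near breakpoints. Separate suspensions and fuzzy edges easily account for 2 to 4 mm, with agar lot next, especially for cefiderocol. Calipers versus rulers matters little, and one control can't vouch for three people's technique.

First, all read the same plates or scaled photos blind. If you disagree, agree the edge using the EUCAST or CLSI reading guide. If you agree, each retest from one purity plate with one box of agar, a measured 0.5 McFarland and your own control, incubating at 35°C for 18 hours. Differences that persist point to inoculum or swabbing. Swab one suspension onto both boxes to check the agar.

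Don't treat the old sheet as the answer key, since breakpoints change and stored isolates can lose plasmids. Reinterpret its diameters against current tables, and recheck the carbapenemase if a zone has grown markedly.

For sign-off, use QC strains and isolates at least 4 mm clear of breakpoints and outside any area of technical uncertainty. Set expected values from three fresh runs, then score trainees on category and diameter, allowing about 3 mm. If time runs short, use past EQA isolates. Keep one borderline strain as a discussion case, where the right answer is to recognise it and seek confirmation.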